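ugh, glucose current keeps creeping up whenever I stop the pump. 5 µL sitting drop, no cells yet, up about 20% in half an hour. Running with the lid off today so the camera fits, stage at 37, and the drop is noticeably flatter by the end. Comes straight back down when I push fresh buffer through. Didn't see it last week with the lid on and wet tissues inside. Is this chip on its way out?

Your chip is almost certainly fine, and the drop is evaporating. Losing just over 0.8 µL from 5 µL concentrates the glucose by 20%, which is easily done in half an hour uncovered at 37 °C. The flatter drop, the reset with fresh buffer and last week's stable runs all fit.

Put the wet tissues back and cover the drop with something the camera can clear, such as a coverslip on a silicone ring or spacer. Add a few droplets of water inside and let it warm up for ten minutes before recording. If the glass fogs, keep it slightly warmer than the stage, or try a heated lid.

If no cover will fit, flood over the drop with light mineral oil, as used for embryo culture. Oil is awkward to remove and takes up lipophilic drugs, so try it on a spare chip first. A bigger drop also helps, but dilutes your eventual consumption signal.

To confirm, repeat the 30 minute stop with the lid and tissues in place. The creep should disappear, though a little settling just after the pump stops is normal. If it still climbs while the drop holds its size, check for slow warming, then reference electrode drift.

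Get this cell-free trace flat before adding cells, because evaporation on this scale could completely hide their glucose consumption.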